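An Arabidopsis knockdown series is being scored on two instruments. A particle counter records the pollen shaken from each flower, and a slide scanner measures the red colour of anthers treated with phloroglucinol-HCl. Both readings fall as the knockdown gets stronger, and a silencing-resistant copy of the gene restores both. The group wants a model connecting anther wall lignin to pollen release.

Start with what produces each reading. The count of sound grains shed is roughly

R = N × v × d,

where N is the number made, v is the fraction surviving, and d is the fraction of survivors that escape. Sealed anthers lower d and abortion lowers v. The counter sees only the product.

Colour is roughly

S = k × L × c,

where L is lignin amount, c is its proportion of reactive residues, mainly coniferaldehyde, and k covers staining conditions. The scanner cannot separate L from c.

Now let the gene affect only c and v. Colour can almost vanish and shedding collapse while lignified anthers open on time. Both readings would follow knockdown strength, and both would be rescued. These data therefore cannot make failed opening even the likely cause. The factors need separate measurements, against wild type in at least three biological replicates.

1. Examine d by sectioning stages 11 to 13 and staining with toluidine blue. The septum should be open at stage 12 and the stomium at stage 13.
2. Examine N and v by following grain numbers through those sections and Alexander-staining intact anthers. Grains with cytoplasm are purple, and aborted ones are green and collapsed.
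3. Test survivors for three nuclei with DAPI and for germination in vitro.
4. Approximate L by confocal imaging of cleared endothecium, exciting at 405 nm and collecting at 420–530 nm with fixed settings. Retained fluorescence suggests altered composition, which needs chemical confirmation. Loss suggests reduced deposition.
5. If modelling seed set too, test mutant pistils with wild-type pollen. Cross heterozygotes reciprocally with wild type, where transmission below 50% indicates a gametophytic effect.

The first two steps decide the model. Closed or late anthers holding pollen implicate d. Timely opening with collapsed grains implicates v, and colour is then reported separately. The algebra cannot say which outcome is commoner.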